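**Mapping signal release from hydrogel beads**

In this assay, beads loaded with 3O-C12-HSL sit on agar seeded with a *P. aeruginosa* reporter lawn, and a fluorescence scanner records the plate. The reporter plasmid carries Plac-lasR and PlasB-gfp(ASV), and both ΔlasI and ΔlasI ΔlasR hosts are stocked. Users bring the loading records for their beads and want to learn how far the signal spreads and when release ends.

A hurried reading could mistake a dark lawn for empty beads, or a lingering halo for continued release. Either may come from the reporter itself.

1. Seed lawns with the ΔlasI strain. It retains chromosomal lasR, whereas the double mutant relies on Plac-lasR, which may give no measurable receptor function.
2. Before substituting the double mutant, compare both hosts on solvent agar and 1 µM signal agar for about six hours. Only induction in the double mutant demonstrates complementation.
3. Scan uninduced lawns through at least six hours. GFP(ASV) can take around six hours to halve, so halos develop slowly and long outlast the signal.
4. Before interpreting fading, put induced cells in nutrient-free, signal-free buffer and fit F(t) = A·exp(−kt) + background. Your half-life is ln(2)/k.
5. Calibrate with log-spaced concentrations from 1 nM to at least 10 µM, since 1 µM may be submaximal. Verify that brightness levels off, then add plates near the midpoint.

These behaviors are not seen in every lab, so repeat the checks for each host and plasmid.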